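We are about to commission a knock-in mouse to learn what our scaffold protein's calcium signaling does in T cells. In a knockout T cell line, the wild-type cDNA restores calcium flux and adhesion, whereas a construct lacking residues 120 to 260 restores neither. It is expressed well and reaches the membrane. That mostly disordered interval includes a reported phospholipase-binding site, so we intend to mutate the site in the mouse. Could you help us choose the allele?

A large deletion can eliminate an activity located in neighboring residues that it never removed. Good expression and membrane targeting leave that possibility open, so your mouse could lose phospholipase binding at this site and still signal normally. Settle the allele in the cell line first.

Start with two sets of constructs in one isoform. The first consists of progressively shorter versions, cut from each terminus, to identify the minimal piece that restores flux. Preserve membrane targeting and add a common tag so that you can compare amounts. Rescue by a piece lacking 120 to 260 would show that the interval is not essential. The second set consists of back-to-back deletions, 10 to 25 residues long, running from about 70 to 310. Do not economize on the flanks. Narrow down any deletion that fails to rescue.

For every run, compute (mutant − empty vector)/(wild type − empty vector), and use the spread among replicates to separate reduced function from none.

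Interpret the sets jointly. A failure inside 120 to 260 strengthens your choice of region. A failure confined to a flank, together with an independently active fragment containing it, redirects the allele to that flank. If every small deletion rescues, examine fragments for redundant elements or requirements for spacing or folding.

Before targeting any required stretch, exchange it for scrambled and unrelated stretches of equal length. If these work, it probably just holds other parts at the right distance. If they fail, its sequence probably matters. Make this judgment separately for flux and adhesion, since the same linker can serve them differently. Trust the map when the required stretch lies within the minimal piece, and check that this piece does not signal in normally unresponsive cells.

Finally, see whether the phospholipase site matches the map. If so, break several different contacts with small mutations and verify lost binding in your cells. Persistent flux argues against that partner without revealing another. Commission a small, length-preserving substitution that removes flux, and record its effect on adhesion.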